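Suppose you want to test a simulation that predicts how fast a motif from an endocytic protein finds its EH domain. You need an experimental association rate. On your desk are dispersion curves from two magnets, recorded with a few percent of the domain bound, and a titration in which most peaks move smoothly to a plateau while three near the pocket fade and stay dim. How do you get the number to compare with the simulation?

Most of us would float the population, give both states one R2, and divide the resulting off-rate by the resulting Kd. The shifts would match the titration, and we would feel safe.

But think about those three dim peaks. Once the domain is saturated, broadening from binding and release should subside. If they stay dim, the complex itself is probably changing conformation, which even a little peptide can do. Its R2 is then large, and our model imitates that by lowering the population. Kd might rise tenfold, and you could reject a good simulation. We have too little evidence to call that size typical, so compare the two Kd estimates yourself.

Instead, take Kd from the fast-exchanging titration peaks. Add it to total protein P and total peptide L, and call the sum S. Lock pB at [S − √(S² − 4PL)]/(2P). Now fit both fields with the Bloch-McConnell equations, letting free and bound R2 differ. Your association rate is (1 − pB)kex/Kd. Expect χ² to improve only slightly, and look for large bound R2 values on those three residues.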